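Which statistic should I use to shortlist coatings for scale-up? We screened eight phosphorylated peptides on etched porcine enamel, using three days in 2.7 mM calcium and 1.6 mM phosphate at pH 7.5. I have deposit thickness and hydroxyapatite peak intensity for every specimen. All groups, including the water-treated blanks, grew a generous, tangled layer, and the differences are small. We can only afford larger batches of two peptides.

No statistic will give you a trustworthy shortlist from this screen. Your blanks mineralized too, so thickness and peak intensity probably reflect spontaneous precipitation from a highly supersaturated solution. Your best template could look just like your worst.

Rescreen in a slower medium, such as artificial saliva, for roughly six days with daily changes and an interim sample on day three. Note its ingredients, and first confirm that a day at 37 °C without enamel produces neither sediment nor rising extinction at 405 nm. Otherwise, cut calcium, phosphate or pH and try again. Include blanks and an unmodified peptide, both of which should accumulate little mineral.

Keep the candidates whose cross-sections show aligned crystals joined to the underlying enamel. Rank those by nanoindentation, using the fraction of lost hardness regained: (treated − etched)/(sound − etched). Then order your top two.

The basis for this is limited to one family of peptides in vitro, so pilot a couple of yours in both media before repeating all eight.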